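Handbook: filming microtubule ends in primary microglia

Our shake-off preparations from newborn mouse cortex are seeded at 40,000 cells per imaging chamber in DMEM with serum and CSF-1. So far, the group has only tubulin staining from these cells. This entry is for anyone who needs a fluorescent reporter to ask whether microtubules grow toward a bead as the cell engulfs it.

Use single-stranded AAV-DJ with a CBh-driven plus-tip reporter, and image after two days. These cultures transduce readily, so mRNA, evolved capsids and week-long waits are usually wasted effort.

1. Add 5 × 10^4 genomes per cell (volume = cells × MOI ÷ titer), because the resulting dim, uniform signal suits tracking.
2. Test each lot threefold either side, keeping the lowest trackable dose, because success varies between laboratories.
3. Compare inflammatory transcripts with untreated and LPS controls, since activation would confound your movies. Expect no detectable rise from virus alone.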